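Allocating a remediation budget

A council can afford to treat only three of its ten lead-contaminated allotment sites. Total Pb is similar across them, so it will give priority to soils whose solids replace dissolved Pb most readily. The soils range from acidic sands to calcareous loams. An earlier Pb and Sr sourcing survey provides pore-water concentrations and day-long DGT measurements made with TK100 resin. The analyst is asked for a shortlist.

The shortlist depends on the resupply ratio R, which describes native soil behaviour only if the sampler acts purely as a sink. TK100 also gives off protons, and these appear to release sorbed Pb. Expect ratios around three to ten times those obtained with Chelex. Because weakly buffered soils are likely to be inflated most, the survey data could send the money to the sands simply because they are easily acidified. A common divisor would leave that ranking unchanged, and even calcareous soils can be affected.

The analyst should therefore deploy Chelex in all ten soils and measure pore-water Pb alongside it. The DGT concentration is MΔg/(DAt), where M is bound mass, Δg is diffusion layer thickness, D is the diffusion coefficient, A is window area and t is time. Dividing by the pore-water concentration gives the R values to rank, with about 0.2 indicating limited resupply.

The older TK100 ratios serve only as upper bounds, although that resin remains suitable for Sr and isotope ratios. The acid explanation is unconfirmed and can be tested by comparing interface and bulk pH.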